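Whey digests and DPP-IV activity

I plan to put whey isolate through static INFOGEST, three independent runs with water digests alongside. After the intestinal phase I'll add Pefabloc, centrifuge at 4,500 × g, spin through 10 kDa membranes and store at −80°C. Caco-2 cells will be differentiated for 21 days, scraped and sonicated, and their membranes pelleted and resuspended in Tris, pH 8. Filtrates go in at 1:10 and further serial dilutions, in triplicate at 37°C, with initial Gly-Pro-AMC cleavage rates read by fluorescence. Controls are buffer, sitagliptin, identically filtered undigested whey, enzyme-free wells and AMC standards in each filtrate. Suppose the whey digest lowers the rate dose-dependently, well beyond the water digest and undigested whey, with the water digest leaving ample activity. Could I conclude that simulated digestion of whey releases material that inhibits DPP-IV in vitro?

Pefabloc is the first thing I would weigh, since DPP-IV is a serine peptidase and this small inhibitor passes freely through a 10 kDa membrane. Assuming the usual 5 mM addition, up to 0.5 mM reaches your strongest assay wells, enough to cause some inhibition that would also fade with dilution. However, the water digest receives the same addition and retains ample activity. Whey peptides would, if anything, consume some reagent, so carryover is unlikely to explain much stronger inhibition by the whey digest. Bile salts, at roughly 1 mM after dilution, and fragments of digestive enzymes are also represented in that blank.

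Next comes the peptide load. Depending on your starting concentration, the wells could contain roughly a milligram per millilitre, or about millimolar peptide, against a substrate typically supplied at tens to hundreds of micromolar. Some peptides may therefore slow the reaction by competing as substrates. That is still inhibition of the measured activity, and your claim specifies neither mechanism nor potency. Other brush border peptidases could trim those peptides, but initial rates limit the time available, and Gly-Pro-AMC cleavage by these membranes should be predominantly due to DPP-IV, which sitagliptin checks.

Optical and buffer effects also look unconvincing. AMC standards in each filtrate reveal quenching, and enzyme-free wells reveal background fluorescence or cleavage by surviving digestive enzymes. A near-neutral digest diluted tenfold into Tris should barely shift the pH. Filtering undigested whey removes most intact protein, but that suits your question, because it shows whether small inhibitory material was present before digestion.

I would go ahead as planned. Given the pattern you describe, I am fairly confident you could conclude that simulated digestion of whey releases material, passing a 10 kDa membrane, that inhibits DPP-IV in vitro. The risk of carryover or optical interference creating that result is low with these controls, and your wording appropriately leaves the active molecules and any effect in people open.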